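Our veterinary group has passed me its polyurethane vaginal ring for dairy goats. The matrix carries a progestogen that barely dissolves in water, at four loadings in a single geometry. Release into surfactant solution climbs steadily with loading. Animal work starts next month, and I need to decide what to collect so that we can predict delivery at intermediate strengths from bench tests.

Above all, nobody must throw away a used ring. I need starting content, residual content and wear time at all four loadings.

Calibrating just one would be cheaper, but surfactant provides a sink that a goat may not. If her thin film of vaginal fluid saturates, drug leaves the ring only as fast as she clears it, and the stronger rings will deliver alike.

I will add a plain aqueous test now. Curves lying on top of each other would flag that risk, although the jar alone could cause them. Two strengths coming back mostly full, having shed equal masses well short of bench release, would be convincing.

For each loading, I will fit the surfactant curve with a burst and two exponentials, and find the time t* when it reaches the mean mass shed during wear time T. Both rates get divided by T/t*. I can interpolate those four factors within the tested range.

I cannot assume this transfers to goats or polyurethane, so I also want serial blood samples to test predictions for an omitted loading.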